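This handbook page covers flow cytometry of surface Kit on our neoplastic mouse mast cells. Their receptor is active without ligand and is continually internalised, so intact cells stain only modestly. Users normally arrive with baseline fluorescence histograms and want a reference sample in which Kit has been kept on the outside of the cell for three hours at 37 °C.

1. Dose cells with 50 µM Pitstop 2 plus 1 µg/mL filipin at time zero. Clathrin inhibition alone apparently reroutes Kit through rafts, causing degradation within the three hours.
2. Include vehicle and single-drug tubes, because support is limited and other labs' findings differ.
3. Stain unpermeabilised cells and exclude leaky ones, so that fluorescence represents surface receptor.
4. Blot a matching aliquot, because cytometry of intact cells cannot distinguish hidden Kit from destroyed Kit. Require both surface staining and a ratio of mature Kit (160 kDa) to p85 comparable to vehicle.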